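Growing single mammary cells in gel is meant to reveal how many are progenitors. Counting visible organoids misses those that make tiny clones, as replating apparently empty wells reveals. In general, a requirement modeled on conspicuous positives removes one class of real cases, and the remainder look more uniform than the population is.

**Exercise**

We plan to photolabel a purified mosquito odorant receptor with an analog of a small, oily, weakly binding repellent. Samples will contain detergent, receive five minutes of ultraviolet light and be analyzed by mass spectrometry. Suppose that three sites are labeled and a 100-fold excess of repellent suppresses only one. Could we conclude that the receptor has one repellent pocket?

**Solution**

No. Suppression corresponds to a visible organoid, and the other two sites to wells that only look empty. Discarding them could undercount pockets. A real drug site on a channel can resist this much competitor, possibly because the probe binds more tightly or shares the cavity. For this receptor, that is a suspicion to test.

Protection raises the first site's priority and leaves the others unresolved. No single follow-up does the job of replating, so combine evidence. Titrate the probe across its active range, favoring sites that label at low concentration and level off. Repeat competition at the lowest measurable dose. Model both ligands, allowing one or two helical turns between adduct and pocket, then mutate supported linings and measure baseline function and repellent response.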